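A sugar-controlled switch in yeast is meant to keep an enzyme off until its effect on growth is tested. Yet a potent enzyme can inhibit growth while "off", and its "dead" mutant can do so when induced. Both probably retain slight activity. In general, turning something down may leave enough to act.

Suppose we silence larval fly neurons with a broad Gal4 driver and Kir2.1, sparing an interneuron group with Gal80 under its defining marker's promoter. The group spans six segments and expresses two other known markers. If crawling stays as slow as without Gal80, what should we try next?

This design also equates repressed with absent, so a remnant could pass unnoticed.

| Part | Yeast | Larva |
|---|---|---|
| Restraint | Glucose | Gal80 |
| Possible remnant | Enzyme | Kir2.1 |
| False verdict | Catalysis is irrelevant | The group is irrelevant |

Leakage is only a suspicion here, but a marker's own Gal80 line can be the weaker choice. In the CCAP neurons that start ecdysis, CCAP-Gal80 leaves MIP-Gal4 partly active, while lines from the co-expressed genes Burs and Pburs suppress it.

Next, test lines for all three markers with your driver and UAS-mCD8-GFP. Stain all six segments, and repeat the crawling assay with one that clears GFP from the group while leaving it in the targets.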